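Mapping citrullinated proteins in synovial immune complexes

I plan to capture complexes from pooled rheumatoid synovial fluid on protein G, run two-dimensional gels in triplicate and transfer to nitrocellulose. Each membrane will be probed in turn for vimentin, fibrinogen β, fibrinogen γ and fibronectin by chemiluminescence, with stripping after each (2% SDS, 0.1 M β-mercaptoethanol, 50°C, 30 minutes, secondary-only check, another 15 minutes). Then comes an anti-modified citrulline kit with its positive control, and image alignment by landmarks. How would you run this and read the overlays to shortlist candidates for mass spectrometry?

The kit chemically modifies citrulline in strong acid and detects the adduct. That treatment can destroy other epitopes, so you are right to put it last.

Could the earlier rounds distort the final image? Leftover antibody could mimic a citrullinated spot, but your secondary-only check would reveal it, and further stripping and acid treatment follow. Stripping does remove some protein, which may cost you faint spots, but it cannot create citrulline or move a spot. For a shortlist based on position, your sequence is sound.

Record a Ponceau image and mark landmarks first, probe the weakest antigen early, and save unsaturated exposures. Confirm that the kit's positive control works, then align each citrulline image with the antigen images from the same membrane.

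Shortlist spots that coincide in at least two of three replicates, favouring the acidic end of spot trains, since citrullination removes positive charge. Keep reproducible unmatched spots as unknowns. Excise both sets from a parallel stained gel, and use fragment spectra to place the +0.984 Da shift on arginine.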